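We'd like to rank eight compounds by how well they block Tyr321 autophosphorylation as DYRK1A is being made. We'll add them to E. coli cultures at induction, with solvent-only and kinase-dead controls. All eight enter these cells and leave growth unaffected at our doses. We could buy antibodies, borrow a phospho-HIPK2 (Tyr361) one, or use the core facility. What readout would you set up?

Uptake is what people usually question in a bacterial assay, but your compounds get in. Look instead at your controls, which span full activity to none while your question concerns one residue. Any signal that depends on activity will separate them beautifully, even if it pools several sites that respond differently to treatment.

A compound that mainly suppresses other tyrosines could then be ranked as a Tyr321 blocker. The antibody you could borrow leaves you open to this. Despite the related epitope, it detects bacterially expressed DYRK1A-Y321F, probably via other phosphotyrosines, so it supports a ranking only by tyrosine autophosphorylation signal.

Before screening, express wild type, kinase-dead and Y321F under identical conditions. Test the antibodies you could buy beside a general phosphotyrosine antibody, and keep one only if it sees wild type and misses Y321F while that mutant still autophosphorylates. Normalise to total DYRK1A, omitting ratios where total protein is near background. If none passes, ask the core to measure the site by tandem mass spectrometry.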